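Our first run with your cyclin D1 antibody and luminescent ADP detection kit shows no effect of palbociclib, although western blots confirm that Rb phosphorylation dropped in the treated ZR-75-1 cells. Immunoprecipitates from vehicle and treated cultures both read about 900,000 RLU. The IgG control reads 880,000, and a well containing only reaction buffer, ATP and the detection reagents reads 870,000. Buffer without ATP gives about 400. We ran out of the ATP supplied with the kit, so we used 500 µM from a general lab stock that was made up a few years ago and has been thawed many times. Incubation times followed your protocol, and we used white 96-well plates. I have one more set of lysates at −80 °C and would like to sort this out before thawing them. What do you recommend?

The old ATP has very likely partly hydrolyzed to ADP, since it gives 870,000 RLU without any enzyme. Keep the lysates frozen while you check:

1. Compare old and fresh ultrapure ATP without enzyme. Fresh ATP should read far lower. If both stay high, ATP depletion is failing, so replace that reagent and check the kit's ATP limit.
2. Use fresh ATP at about 100 µM, from single-use aliquots, and confirm that standards representing 1–10% conversion are detectable.
3. Test a fresh untreated immunoprecipitate, aiming for a signal several times that of IgG.

Palbociclib washes out during immunoprecipitation, so treated samples may still show full activity. When you use your remaining lysates, add 1 µM directly to a duplicate reaction as your inhibition control. Your westerns already show that it worked in cells.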